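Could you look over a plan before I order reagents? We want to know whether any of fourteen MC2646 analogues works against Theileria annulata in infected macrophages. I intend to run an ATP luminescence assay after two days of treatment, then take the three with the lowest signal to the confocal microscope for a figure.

Please book the microscope for all fourteen. MC2646 reduces parasite load roughly as well as buparvaquone while macrophages grow normally, and close relatives behave similarly over two days. Your brightest wells could therefore hold active analogues.

Give each analogue 48 hours at 10 µM, next to vehicle and buparvaquone at 50 ng/mL. Label DNA with DAPI and parasite nuclei with anti-H3K18me1. Across 30 fields per condition, divide the parasite nuclei by the number of macrophages. Advance the analogues that lower this ratio against vehicle, even if their ATP signal is unchanged.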